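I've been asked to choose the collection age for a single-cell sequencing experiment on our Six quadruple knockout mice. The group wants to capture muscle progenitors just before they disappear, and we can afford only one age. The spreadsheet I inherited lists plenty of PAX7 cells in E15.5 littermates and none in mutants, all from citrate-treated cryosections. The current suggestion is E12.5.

My choice hangs on that zero. Without SIX proteins, surviving progenitors might make too little PAX7 to show up, and I'd collect too early. Good littermate staining only tells me that normal levels are detectable.

I'll restain mutant back muscle using −20°C acetone for 10 minutes, then air-dry for 10 minutes before blocking. Support for this is slim, so I'll try citrate, acetone and both on neighboring sections, with no-primary controls. Whatever best shows specific mutant nuclei goes on both genotypes. I'll pick the age after recounting.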